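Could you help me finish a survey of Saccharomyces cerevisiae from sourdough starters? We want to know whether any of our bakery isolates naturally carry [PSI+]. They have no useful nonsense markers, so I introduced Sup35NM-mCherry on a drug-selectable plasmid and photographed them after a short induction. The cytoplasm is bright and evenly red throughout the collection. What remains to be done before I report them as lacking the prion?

You need to repeat the survey with another tag. Across unrelated backgrounds, Sup35NM-mCherry usually gives an even glow even when [PSI+] is present. The likely reason is that the fusion is cut into fluorescent pieces that cannot enter aggregates, so brightness is no reassurance.

Treat every isolate as unresolved and introduce Sup35NM-GFP or Sup35NM-TagRFP-T. Put the same plasmid into established [PSI+] and [psi-][pin-] strains, induce them all together, and compare the fractions with foci. Believe a negative only if the established carrier shows its aggregates clearly.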